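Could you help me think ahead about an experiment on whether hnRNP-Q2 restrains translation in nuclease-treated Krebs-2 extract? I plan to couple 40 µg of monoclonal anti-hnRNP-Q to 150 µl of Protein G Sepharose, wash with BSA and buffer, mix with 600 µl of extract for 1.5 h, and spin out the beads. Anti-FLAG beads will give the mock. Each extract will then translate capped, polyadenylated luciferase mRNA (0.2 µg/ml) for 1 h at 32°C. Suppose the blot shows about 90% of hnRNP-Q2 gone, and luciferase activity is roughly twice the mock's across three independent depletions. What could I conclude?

If the twofold rise were misleading, the likeliest hidden step would be the bead incubation. Anti-FLAG beads control for dilution, handling and nonspecific adsorption, but neither they nor the hnRNP-Q blot reveal what leaves specifically with the target.

One candidate is YB-1, a general repressor that could be carried down on shared RNA. However, nuclease treatment has fragmented the mRNA that would bridge the proteins, and YB-1 is abundant. Explaining a doubling would probably require removing a substantial share of it, whereas incidental association should remove little. The antibody could also recognize other hnRNP-Q isoforms or the related hnRNP-R, but these would have to supply much of the repressive activity to displace Q2 as the explanation. The blot should show whether any such bands are prominent.

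Another possibility is that depletion stabilizes the reporter. Doubling output this way would require considerable decay in the mock within an hour, which is unlikely for capped, polyadenylated mRNA in a translation-competent extract. Direct repression is more plausible, since hnRNP-Q binds poly(A) and can compete with the poly(A)-binding protein that promotes initiation.

The reasonable conclusion is that endogenous hnRNP-Q2 restrains translation of this reporter, with 90% removal giving about twice the output. Restoring purified Q2 at its original concentration should reverse the rise and would confirm the attribution. The experiment does not itself establish the mechanism or the size of the effect in cells.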